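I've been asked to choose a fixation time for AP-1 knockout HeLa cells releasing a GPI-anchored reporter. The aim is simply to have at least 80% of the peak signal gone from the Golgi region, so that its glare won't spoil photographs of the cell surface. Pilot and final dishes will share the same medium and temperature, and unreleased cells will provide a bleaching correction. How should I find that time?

Photobleaching could imitate departure, but the correction handles it. I do notice that a component is missing and I care only about an end result, a combination in which a substitute pathway can disguise damage. Indeed, without AP-1, microtubule-dependent tubules remove cargo, apparently unsorted, and Golgi decay can look entirely normal.

That would mislead me if I were judging AP-1's contribution. But cargo that leaves in a tubule reduces the glare just as well as properly sorted cargo, and the same tubules will operate in the final dishes. Total departure is exactly what I need.

I'll film the knockout in its usual medium, measure corrected intensity within a Golgi mask, and find when it drops below 20% of its peak. I'll fix at the time by which nearly all cells have crossed that threshold.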